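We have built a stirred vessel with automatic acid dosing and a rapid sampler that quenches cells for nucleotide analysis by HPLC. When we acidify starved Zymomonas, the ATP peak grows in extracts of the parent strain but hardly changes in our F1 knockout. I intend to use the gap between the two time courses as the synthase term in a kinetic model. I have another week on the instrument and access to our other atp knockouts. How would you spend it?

Spend it finding out whether any knockout is a valid background. HPLC measures ATP without revealing its source. After starvation, an F1 knockout can be poor at making ATP even by glycolysis, so your gap could include ATP from other routes. An FO knockout can use glucose normally and still gain ATP after acid.

1. Run the parent and both knockouts. Zymomonas is polyploid, so verify that no wild-type allele survives. Grow them near pH 6 with matched aeration, because the mutants need oxygen and tolerate acid poorly.
2. Starve them for about three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate.
3. Divide every batch among three parallel treatments in 10 mM phosphate: HCl titrated for a 3.5-unit drop, a mock dose, and glucose to 5 mM. The glucose treatment matters most, and neither sequencing nor viable counts can replace it.
4. Convert peaks to ATP per biomass, and report this beside fold changes, since baselines may differ. Compute R(t) = [ATP(t) − ATP(0)]dosed − [ATP(t) − ATP(0)]mock.
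5. Read the glucose results first. If a knockout falls well short of the parent, its flat acid curve is inconclusive and must stay out of the subtraction.
6. For a knockout that passes, take R(parent) − R(knockout) after acid as a provisional estimate of ATP requiring intact synthase. Keep its residual rise as an unexplained term. If both fail, these data cannot supply your synthase term.

Finally, assay ATP hydrolysis in washed membranes, including parent membranes given the FO inhibitor DCCD at 100 µM for 30 minutes. Expect almost no activity without F1, but roughly half without FO or with DCCD. Active F1 can thus persist without FO, though hydrolysis does not prove synthesis.

The evidence for these mutant behaviors is limited, so trust your own glucose results. Also, do not use acid pulses to infer oxidative phosphorylation in growing cells.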